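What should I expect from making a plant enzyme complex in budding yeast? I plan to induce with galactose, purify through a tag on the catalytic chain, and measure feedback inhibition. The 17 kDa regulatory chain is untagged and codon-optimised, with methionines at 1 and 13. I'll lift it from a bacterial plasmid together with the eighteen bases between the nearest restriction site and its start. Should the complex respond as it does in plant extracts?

Best answer: It may, but you are importing sequence chosen for cloning convenience into a region that influences where translation begins. Such passengers can make a shortened protein the major product, probably by diverting initiation to a later codon. When recovery depends on a partner, any shortened chain that still binds comes through too.

That warning rests on limited evidence from mammalian cells, so treat it as a suspicion in yeast. Your eighteen bases could be harmless. If they favour methionine 13, however, you would lose about 1.3 kDa, which is easy to overlook on a routine gel. Should feedback require that end, you would see an active, well-assembled enzyme with too little inhibition, and might blame a missing plant factor.

Leave the bacterial plasmid's bases behind, because even a flawless coding region can give the wrong product. Amplify it with only the cloning site and a yeast-appropriate start context in front, preserving the second amino acid. Make a second construct beginning at methionine 13 and sequence both from promoter through the far junction. On a Tricine gel, look for one regulatory band running above the deliberate truncation, and use mass spectrometry if the separation is doubtful. Then assay both complexes alongside the catalytic chain alone before concluding that feedback fails in yeast.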